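Nanovials are meant to show how much antibody one plasma cell secretes, by catching its output in a tiny open particle. I read that during bulk loading, stray antibody drifts into other cells' particles, so non-secretors look positive unless a soluble blocker intercepts it. My general note is that finding a product somewhere doesn't establish who made it.

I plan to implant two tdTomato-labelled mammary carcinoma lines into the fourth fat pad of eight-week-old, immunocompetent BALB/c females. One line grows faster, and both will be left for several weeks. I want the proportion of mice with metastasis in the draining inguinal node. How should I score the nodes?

I too would be inferring a source from a protein that has had time to wander, and anything able to catch it will resemble a producer. My tumour is the secreting cell and lymph is the shared liquid. The catchers, known from work on nodes, are follicular dendritic cells (FDCs), which apparently hold tdTomato as immune complexes. Clean nodes would score positive, and my lines would look too similar.

I have no established blocker, so I must recognise the catchers. FDCs collect tdTomato with or without metastasis, and they pass a CD45-negative rule. I'll collect at matched tumour sizes, section at least three separated levels, and stain for CD21/35 to mark FDCs and IgD to outline follicles. After excluding signal on those networks and specks inside macrophages, I'll count, blinded, only intact nucleated cells filled with reporter.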